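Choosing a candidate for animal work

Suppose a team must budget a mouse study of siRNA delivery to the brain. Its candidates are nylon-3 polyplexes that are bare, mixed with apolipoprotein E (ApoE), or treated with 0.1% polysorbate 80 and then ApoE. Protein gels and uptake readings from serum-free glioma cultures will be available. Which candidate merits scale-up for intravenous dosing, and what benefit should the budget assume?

Eliminate the polysorbate candidate first. It shows the most ApoE on a gel, but the cultures take it up no better than free siRNA. Rank the others by uptake after trypan blue quenching and by knockdown against scrambled siRNA. Adding ApoE directly raises uptake in culture by roughly 70%, yet it does not improve delivery to the mouse brain one hour after injection. The budget should therefore assume no targeting benefit. Retain bare polyplexes as the reference, and fund scale-up of coated ones only if they prove better at reaching the brain.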